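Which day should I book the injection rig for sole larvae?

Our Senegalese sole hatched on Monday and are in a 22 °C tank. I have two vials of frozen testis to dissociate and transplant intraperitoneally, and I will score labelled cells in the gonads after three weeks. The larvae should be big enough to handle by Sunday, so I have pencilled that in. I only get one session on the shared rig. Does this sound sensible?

Move your booking to the following Thursday, day 10, so that you catch the start of metamorphosis. Sunday's larvae may be less immunologically mature, yet you would probably get fewer than half as many positives. Expect about a quarter to take up cells as metamorphosis begins, compared with a tenth or less in much younger or older fish. The exact peak is uncertain, so inspect them daily and choose those around 5.2 mm. An eye that has just started moving is fine, but leave out any that have fully settled.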